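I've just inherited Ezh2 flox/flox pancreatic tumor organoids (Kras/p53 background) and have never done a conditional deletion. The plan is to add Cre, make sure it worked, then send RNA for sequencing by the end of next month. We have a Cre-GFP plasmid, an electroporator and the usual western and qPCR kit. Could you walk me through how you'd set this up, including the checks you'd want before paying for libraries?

I'd electroporate Cre-GFP, sort the green cells and harvest RNA about 10 to 14 days later, since H3K27me3 takes several divisions to dilute out. Start a pilot this week to leave time for a repeat.

1. Freeze backups, test for mycoplasma and genotype the line. Many Kras/p53 tumors were made with Cre, so confirm that Ezh2 is still unrecombined and the protein is present.
2. Dissociate to small clusters with TrypLE. Start with 200,000 to 500,000 cells and 10 µg of endotoxin-free plasmid in 100 µL, testing a few settings around your instrument's organoid program. Include a GFP-only control, and recover with 10 µM Y-27632.
3. Sort live GFP-positive cells from both arms at 48 hours and replate densely. Do at least three independent electroporations as your replicates.
4. At the first passage, run PCR for the floxed and recombined alleles. Repeat at harvest, because undeleted cells can take over.
5. Collect RNA, DNA and protein together, matching density and time since feeding. Remove the Matrigel with cold recovery solution for the westerns.

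Before paying for libraries, I'd want little or no floxed band, roughly 90% loss of EZH2 protein, and a strong fall in H3K27me3 relative to total H3. Use sonicated SDS lysates or acid extracts, since gentle lysis leaves histones in the pellet. For qPCR, put one primer inside the floxed exons, because the remaining transcript can persist. Don't require Hox gene induction as proof of deletion. These classic targets can keep their H3K27me3 and stay silent in Ezh2-null lung tumor organoids, though pancreas may differ. Aim for DNase-treated RNA with a RIN of at least 8, then order stranded poly(A) libraries at about 30 million reads each.

If electroporation is poor or you have no sorter, adenoviral Cre with a matched GFP virus is often efficient enough to use in bulk. Picking single organoids also works, but adds weeks and clonal variation. If you have an Ezh2 wild-type line, give it Cre too, to reveal the effects of Cre itself.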